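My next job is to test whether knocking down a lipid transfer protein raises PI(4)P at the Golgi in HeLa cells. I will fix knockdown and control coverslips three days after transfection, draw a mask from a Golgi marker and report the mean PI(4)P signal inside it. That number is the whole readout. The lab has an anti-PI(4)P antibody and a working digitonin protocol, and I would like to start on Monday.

I should first make sure that the stain can see what I'm measuring. With PI(4)P antibodies, the visible pool depends on the protocol: digitonin shows the Golgi and misses the plasma membrane, while saponin does the opposite. That would matter if I had to relate Golgi signal to surface signal within individual cells. For that job I'd use a purified, dye-labelled PI(4)P probe and its full recipe, with warm fixative and saponin staining on ice.

But everything I report comes from inside the Golgi mask. The antibody in digitonin shows exactly that pool, and plasma membrane signal never enters the calculation. Changing reagents would mean setting up a new assay to see compartments that I won't measure. I should expect dark cell edges, and I won't describe them as lacking the lipid.

I'll stain knockdown and control coverslips side by side with the antibody and digitonin, image them at identical settings, and compare the background-subtracted Golgi means. Monday's start stands.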